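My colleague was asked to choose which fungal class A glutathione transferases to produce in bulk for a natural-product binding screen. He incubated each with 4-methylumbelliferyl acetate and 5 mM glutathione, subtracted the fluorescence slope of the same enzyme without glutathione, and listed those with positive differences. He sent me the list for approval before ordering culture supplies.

I would hold the order, because his subtraction removes real catalysis. Such enzymes can hydrolyze this substrate slowly without glutathione, which enhances some isoforms and masks others entirely. His list therefore risks omitting good screening targets. He should run 2 µM enzyme for an hour under both conditions, subtract a separate no-enzyme blank from each, and count clear activity in either. He should then scale up isoforms with a dependable glutathione-free rate, including suppressed ones, and identify binders by their inhibition of that rate.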